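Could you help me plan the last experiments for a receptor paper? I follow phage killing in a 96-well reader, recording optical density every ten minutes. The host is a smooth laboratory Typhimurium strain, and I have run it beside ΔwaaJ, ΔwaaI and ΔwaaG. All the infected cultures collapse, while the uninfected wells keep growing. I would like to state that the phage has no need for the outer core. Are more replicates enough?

A lysis curve shows that a phage has some way into a strain, without showing that it is the way used in wild type. Your truncations all shed O-antigen, which may open access to a membrane protein. They could therefore collapse even if smooth cells can only be infected through the core, and replicates cannot settle that.

1. Above all, add ΔwaaB and its complemented derivative. This deletion removes the branch galactose while leaving O-antigen attached. Verify a normal ladder by silver staining.
2. Add ΔwaaL as the complete-core, rough comparison for your truncations. Compare ΔwaaB with wild type.
3. Repeat the curves and confirm them by plaque titres.
4. Measure binding for all strains, including those that lyse. Mix 0.01 phage per cell, spin after 20 minutes, and calculate 1 − (supernatant titre / cell-free control titre). Adjust the timing from a wild-type time course.

If ΔwaaB keeps growing and the complemented culture collapses, report that normal infection requires that galactose. If both collapse, report only that this one sugar is dispensable.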